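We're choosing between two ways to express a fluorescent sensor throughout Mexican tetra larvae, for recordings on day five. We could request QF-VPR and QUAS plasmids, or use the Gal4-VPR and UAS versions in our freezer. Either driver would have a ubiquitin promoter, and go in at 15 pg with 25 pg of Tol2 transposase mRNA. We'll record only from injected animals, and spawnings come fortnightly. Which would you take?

The familiar complaint about UAS is silencing over generations, which doesn't concern you because you won't breed these fish.

Both options, however, expose the whole embryo to an artificial transcription factor for days. In that setting, parts that seem interchangeable by their output can differ greatly in what they cost the animal.

Your interchangeable parts are the DNA-binding domains. At your doses, zebrafish mostly tolerate QF-VPR, but almost none survive Gal4-VPR to day five, despite similar early reporter activity. No mechanism is known, and the ranking isn't established in tetras. If it carries over, the freezer option would waste spawnings, and its few survivors would probably be dim enough to make you doubt the sensor.

I would request QF-VPR, and use the first spawnings to check the choice. Inject each driver at 1, 3, 7.5 and 15 pg, and record normal, deformed and dead larvae through day five. Don't omit transposase to simplify the pilot, because Gal4-VPR can look harmless without it. Add transposase alone and a frameshifted driver with transposase, both of which should be harmless if the expressed protein is to blame. Proceed with whichever combination gives healthy larvae and a usable signal. If neither driver does, move to an inducible promoter before spending more eggs.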